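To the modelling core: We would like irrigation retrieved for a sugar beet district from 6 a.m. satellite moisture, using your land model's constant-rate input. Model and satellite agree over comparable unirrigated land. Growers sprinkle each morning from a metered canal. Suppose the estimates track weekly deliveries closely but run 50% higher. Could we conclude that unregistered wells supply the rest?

Satellite wet bias is the obvious worry, but agreement over unirrigated land argues against it. What concerns us is that delivery timing is dictated to the model, because anything a model omits gets credited to its free terms. In brain perfusion imaging, declaring cerebrospinal fluid signal-free hands its signal to grey matter, exaggerating blood flow. Here, moisture owed to timing would be credited to volume, suggesting wells that may not exist.

Morning pulses can keep modelled soil systematically wetter than equal continuous input. With 0.01 cm³/cm³ shifting estimates by 20% or more, that could explain your entire excess, close tracking included. Experience elsewhere is mixed, so check before alleging anything. Send us the sprinkling hours, have us simulate the metered volume under both schedules, and repeat the retrieval with the real hours. Pursue only an excess that survives.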